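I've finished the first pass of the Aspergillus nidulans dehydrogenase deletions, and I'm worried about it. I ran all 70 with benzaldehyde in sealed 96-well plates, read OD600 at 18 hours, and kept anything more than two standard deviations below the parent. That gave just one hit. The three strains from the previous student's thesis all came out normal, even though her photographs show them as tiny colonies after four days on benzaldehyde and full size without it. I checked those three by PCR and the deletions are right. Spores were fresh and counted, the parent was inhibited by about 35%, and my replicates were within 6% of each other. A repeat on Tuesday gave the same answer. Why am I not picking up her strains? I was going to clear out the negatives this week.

Keep the negatives until you've tested them on agar. A deletion can be sensitive there yet look normal in wells, probably because OD at 18 hours mainly reports germination and early growth, whereas four-day colonies reflect sustained hyphal extension. That's the likeliest explanation here, though it needs checking for your fungus and compound. Missing all three known positives means the other negatives can't yet be trusted, however tight the replicates.

Sealing is the next suspect, since low oxygen can favour reducing benzaldehyde to the alcohol, so dehydrogenases that oxidise it may hardly matter. Also compare her medium and dose with yours, because glucose can repress these genes and some differences appear at only one dose.

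First, repeat her exact plate assay with her three, your hit and the parent. Spot about 1,000 conidia in triplicate on zero, half, her dose and double, and measure diameters daily for four days, or longer if they start late. Add benzaldehyde from a fresh bottle to cooled agar, as it oxidises and evaporates, and box each dose separately. Alongside, run those strains in her medium in sealed and breathable-film plates, kept apart, for 72 hours. Late separation points to timing, and separation only under film points to aeration.

If her phenotype returns, rescreen all 70 on agar at a moderate and a strong dose, with her strains in every batch. Record the delay before growth, then score treated over untreated extension rate relative to the parent. Agar may miss things too, so keep anything reproducibly sensitive in either format, including your hit, and drop only strains that are normal in both. If her phenotype doesn't return, go back to her original stocks, parent strain and notebook recipe before screening further.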